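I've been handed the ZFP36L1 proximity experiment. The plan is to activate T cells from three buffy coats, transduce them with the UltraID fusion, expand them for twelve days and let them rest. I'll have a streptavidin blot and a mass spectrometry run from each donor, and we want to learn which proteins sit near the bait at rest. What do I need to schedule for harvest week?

Expanded primary human T cells show no clear UltraID labeling after 10 minutes in 50 µM biotin, even though that pulse works in FLYRD18. If I copied it, I could use up all three donors and then blame a perfectly good construct. What does work with this bait in rested cells is 500 µM for 16 hours at 37°C, so labeling has to begin the day before harvest.

Earlier that week I'll check fusion expression. If it's missing, I have a construct or transduction problem to fix first. Each donor also needs an UltraID-GFP culture and a transduced culture given only DMSO, all equally rested and matched for solvent. That second control matters because the roughly 50 nM biotin in my medium may produce background.

Is the difficulty slow uptake, scarce ligase, or the cells' own appetite for biotin? Any is possible, and none would alter my schedule. A later time course would call for windows of 2 to 3 hours, but this is one steady condition. I'll add biotin at five on Wednesday afternoon and harvest at nine on Thursday.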